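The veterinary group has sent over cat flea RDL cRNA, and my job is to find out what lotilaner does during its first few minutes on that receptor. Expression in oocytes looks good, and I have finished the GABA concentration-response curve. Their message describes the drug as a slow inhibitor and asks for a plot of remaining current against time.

Slow inhibition does not guarantee that my plot starts downward, because allosteric antagonists can initially potentiate. On unexposed Drosophila RDL, lotilaner arriving with low GABA boosts the first peak to around 130%, with later peaks around 70%. That evidence is thin and may not transfer to fleas, so I will test it. Fresh oocytes will get five 30-second GABA pulses at EC10 or below, one per minute, then five with drug added simultaneously. I will divide each peak and end current by its counterpart in the last control, never pooling successive pulses. Fipronil, run separately, should inhibit from pulse one.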